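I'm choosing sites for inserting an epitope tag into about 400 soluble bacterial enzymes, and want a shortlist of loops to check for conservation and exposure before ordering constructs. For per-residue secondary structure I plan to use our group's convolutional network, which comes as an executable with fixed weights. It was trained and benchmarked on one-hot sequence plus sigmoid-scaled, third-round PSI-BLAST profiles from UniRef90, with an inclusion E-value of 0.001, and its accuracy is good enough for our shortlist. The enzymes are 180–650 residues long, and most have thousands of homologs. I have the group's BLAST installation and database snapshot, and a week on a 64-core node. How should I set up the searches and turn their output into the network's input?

The network's weights are fixed, so its benchmark accuracy applies to inputs resembling those it learned from. Here that means three PSI-BLAST rounds against UniRef90, and the group's installation and snapshot are available. A faster or more sensitive search tool would produce differently distributed scores, so I would need a reason to switch.

Time could be that reason, but a week on 64 cores is about 10,750 core-hours, or 27 per enzyme. Even at several core-hours each, the searches should finish in a day or two. Memory and disk traffic could slow things, although concurrent jobs share the cached database.

Thousands of homologs could hit the retained-sequence limit, and iteration can draw in unrelated families. However, training proteins presumably faced the same limits, and three rounds at this threshold is fairly conservative. These lengths are ordinary, and occasional misplaced loop boundaries are tolerable because conservation and exposure will be assessed afterwards.

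Conversion is where I see more room for silent error. The text profile contains both log-odds scores and percentages, and its amino acid columns are not alphabetical by letter. The wrong block or order could still yield plausible predictions. The saved matrix also depends on whether it is updated after the final search, so that setting should follow the group's practice.

I would run psiblast separately for each enzyme against the snapshot, as 16 jobs of four threads, with -num_iterations 3, -inclusion_ethresh 0.001 and -out_ascii_pssm, keeping the group's other settings. Take the first 20 score columns, transform each value as 1/(1 + exp(-x)), and join them to the one-hot encoding in the network's expected order, using the original converter if available. First, confirm that this pipeline reproduces the group's prediction for one benchmark protein. Afterwards, verify that every enzyme has a profile whose rows match its residues. I am very confident this will fit the week, and expect accuracy close to the benchmark.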